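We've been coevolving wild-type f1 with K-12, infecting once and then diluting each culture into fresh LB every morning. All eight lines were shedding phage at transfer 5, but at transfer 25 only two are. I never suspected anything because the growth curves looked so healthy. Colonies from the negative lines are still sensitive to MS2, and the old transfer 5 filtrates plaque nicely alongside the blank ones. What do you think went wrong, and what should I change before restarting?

Phage-free cells probably took over for lack of new infections. In established infections, phage copy number and output fall and cured daughters arise, so dilution alone can lose f1 even if it costs the host nothing. MS2 sensitivity shows that the F pili work, but f1 also needs TolQRA, so these cells could still be resistant.

The main change I'd make is adding about 1% uninfected ancestor at every transfer to supply susceptible hosts. Grow it overnight from frozen stock, dilute it 1:100, and add the same volume as your transferred culture, assuming similar densities. This adds gene flow and horizontal transmission, so supplement phage-free controls too.

Test several colonies per line by f1 PCR and by spotting ancestral f1 on them:

1. PCR-negative, sensitive colonies, my best bet, mean curing outpaced reinfection. Pili are scarce in stationary phase, so also shorten the cycles, hold at 37 °C and shake gently.
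2. PCR-negative, resistant colonies suggest tol mutants, which often grow poorly on deoxycholate or SDS. Added ancestral cells should help here too.
3. PCR-positive colonies suggest defective or very low-output phage. Check replicative-form DNA for deletions, and keep these lines, since that may be real coevolution.

Before restarting, freeze all eight lines and pilot a few fractions, including zero, since the minimum needed is unknown. Choose the lowest that retains phage, because more dilutes host evolution. Spot-titer every second or third transfer, since growth curves won't warn you, and archive cells and filtrate every fifth. Your transfer 5 filtrates can seed the new lines.

If losses continue, periodically restart each line from a pool of verified producer colonies, or use an antibiotic-marked f1 under selection. Both enforce the association, so keep some unselected lines for comparison.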